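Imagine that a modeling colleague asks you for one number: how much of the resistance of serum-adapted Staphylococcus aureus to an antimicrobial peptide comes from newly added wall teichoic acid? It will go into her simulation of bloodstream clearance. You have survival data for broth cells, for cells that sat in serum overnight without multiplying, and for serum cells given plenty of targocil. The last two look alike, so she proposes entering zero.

Her zero assumes that the targocil cells gained no teichoic acid. Who checked? The drug blocks export and is potent in broth, but in serum even 128 µg/ml can leave the D-alanylated polymer above its starting level. You may be comparing two populations that both gained it, and every simulation would inherit that mistake.

So go back and attack a different step. Give one culture tarocin A1 at 64 µg/ml and another tunicamycin at 128 µg/ml. Both hit TarO, at the start of the pathway, and you want them to agree because tunicamycin can also affect peptidoglycan, which you should measure too. Check that the cells survive.

Now take equal cell numbers, extract the polymer, run a native gel with alcian blue, and assay D-alanine enzymatically. For each, divide inhibitor minus broth by serum minus broth. Near zero, you have your block, and you can estimate her number from peptide killing, with everyone challenged in serum.

Are early steps always better targets? We don't know, and the evidence here is narrow. That is why you run the gel.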